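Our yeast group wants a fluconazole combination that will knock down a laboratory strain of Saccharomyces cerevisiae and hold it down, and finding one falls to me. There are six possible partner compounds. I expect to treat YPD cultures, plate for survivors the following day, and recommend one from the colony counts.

Tomorrow's plates will only tell me about speed. In Candida albicans, cyclosporin A and brefeldin A help fluconazole about equally on day one, yet by day three the cyclosporin cultures have come back and the brefeldin cultures haven't. Mine is a different yeast, but two more rounds of plating are cheap. I'll spread washed cells on drug-free agar at 0, 24, 48 and 72 h, even from clear tubes. I'll note the first-day kill separately and recommend whichever of the six leaves the fewest CFU/ml at 72 h.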